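An electrophysiologist would naturally assume that a real proton current is sizeable and reverses direction near the theoretical voltage. Yet monocytic suppressor cells from mouse tumours carry currents so tiny that electrical leak shifts the apparent reversal. Standard criteria would probably reject many valid recordings, so identity is better judged by responses to pH and a blocker. Specifications drawn from robust examples fail unusual ones, which need a test of their behaviour.

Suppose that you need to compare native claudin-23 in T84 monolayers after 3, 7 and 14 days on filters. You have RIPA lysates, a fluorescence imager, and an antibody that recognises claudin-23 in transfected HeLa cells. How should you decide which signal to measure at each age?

Here too, the available standard is an easy case, and insisting on resemblance would exclude a real but atypical one. HeLa corresponds to the robust cell, and band position to reversal voltage. You could miss the protein at every age.

Claudin-23 runs at 32 kDa in transfected HeLa but about 130 kDa in T84, probably as an SDS-stable oligomer. Unlike the leak, this shift has no established correction and limited documentation, so identify the band by removing the protein.

1. Resolve and transfer 15 to 250 kDa, and image uncut membranes.
2. Include two independent knockdowns and an age-matched non-silencing control.
3. Measure the bands that both knockdowns reduce, regardless of the HeLa position.
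4. Report their masses with your lysis, reduction and heating conditions.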